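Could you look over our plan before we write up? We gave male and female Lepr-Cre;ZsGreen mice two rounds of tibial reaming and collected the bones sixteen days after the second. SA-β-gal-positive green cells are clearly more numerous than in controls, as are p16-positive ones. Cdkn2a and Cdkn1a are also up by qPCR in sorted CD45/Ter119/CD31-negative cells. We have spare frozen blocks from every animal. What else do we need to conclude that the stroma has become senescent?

You need to find out how many of those green cells are adipocytes. Repeated injury pushes stroma toward fat, the new adipocytes inherit ZsGreen, and they probably carry most of your staining. The qPCR cannot identify the stained cells, because your sorted fraction is mixed and loses most mature adipocytes during preparation. Both transcripts can rise while the signal in sections is mainly in fat.

1. Cut the spare blocks and stain each senescence marker together with perilipin and LepR antibody. Use adjacent sections if you run out of channels.
2. Collect z-stacks and establish which cell owns each positive nucleus. A flattened adipocyte nucleus can look stromal in a single plane.
3. Classify every green cell as an adipocyte, perilipin-negative LepR-positive stroma, or other.
4. For each mouse and class, record all cells (N) and positive cells (P) per marrow area. Calculate the share as P divided by the sum of P over all classes, and the rate as P/N.
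5. Compare N and the rate with controls, keeping the sexes apart because females can accumulate more fat. Extra adipocytes at an unchanged rate indicate altered composition. Your proposed conclusion requires at least a higher stromal rate.
6. If you can, repeat the injury in separate p16-creER reporter mice, give tamoxifen two days before harvest, and stain for perilipin and LepR.

For now, write that senescence-associated markers increased in Lepr-lineage cells, with adipocytes as the likely source. If the counts agree, say that the increase was predominantly in adipocytes, with limited stromal signal.

My expectation rests on limited evidence from one model, and you may still find a senescent stromal minority. Staining also cannot prove that adipocytes are functionally senescent or hinder repair. Test colony formation and osteogenesis separately, since stroma can regenerate poorly while largely lacking these markers.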